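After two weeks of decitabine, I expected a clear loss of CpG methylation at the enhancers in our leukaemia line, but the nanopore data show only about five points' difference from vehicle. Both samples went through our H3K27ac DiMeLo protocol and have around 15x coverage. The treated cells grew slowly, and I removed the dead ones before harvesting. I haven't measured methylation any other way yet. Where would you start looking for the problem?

I'd start with how methylated those enhancers are in the vehicle sample. H3K27ac-marked enhancers are usually already low in methylation, so there may be little to lose, and a fall from 15% to 10% would be a third of it. Compare the samples genome-wide and at regions that start above 80%, such as gene bodies and LINE-1 elements, using reads with little adenine labelling. Pooled this way, 15x is plenty. A clear drop there means the drug worked, and you should look specifically at enhancers that began methylated.

If the genome-wide change is also small, suspect the treatment. Decitabine degrades within hours to a day in warm medium and only works in replicating cells. Too high a dose arrests or kills the cells that incorporate it, so slow growth and removal of dead cells may have left you with the least affected ones. Methylation also recovers if dosing stopped well before harvest. Next time, try roughly 10, 30, 100 and 300 nM, added daily from single-use frozen aliquots, and harvest after three to five days. Choose a dose that still allows two or three doublings, and check DNMT1 depletion by western blot at 24 to 48 hours.

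If the loss is clear elsewhere but missing at methylated, heavily labelled enhancers, suspect the calls. DiMeLo puts m6A exactly where you are measuring, and it can distort neighbouring CpG calls. Check that both samples used the same model and thresholds. If that was Megalodon's all-context model on R9.4.1, recall CpGs with Nanopolish or nanoHiMe, which tolerate nearby m6A much better. Otherwise, repeat the comparison using CpGs with no adenine within about five bases. Remember too that selecting m6A-rich reads picks out active, already unmethylated molecules in both samples, so include all reads covering each enhancer.

Before repeating DiMeLo, run bisulfite amplicons or pyrosequencing for LINE-1 and a few initially methylated enhancers on leftover DNA. A large loss there would implicate the nanopore analysis, while a small one at LINE-1 would send you back to the dosing.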